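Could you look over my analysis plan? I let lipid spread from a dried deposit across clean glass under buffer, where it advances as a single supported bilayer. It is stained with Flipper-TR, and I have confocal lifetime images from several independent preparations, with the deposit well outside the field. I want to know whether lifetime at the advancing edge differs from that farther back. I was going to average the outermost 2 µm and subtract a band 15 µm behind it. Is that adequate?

Yes, your subtraction suits this sample.

An edge band causes trouble in adherent cells and adhered vesicles. At their outlines, the optical section includes both glass-bound membrane and free membrane curving up from it. In cells, the free membrane reads about 0.25 ns higher, which probably explains why the outer 1–2 µm shows a raised lifetime regardless of protrusion. Your sample is one bilayer lying on the glass. It has no upper membrane to mix in, so keep the edge pixels, which are the ones you are asking about.

1. Trace the boundary on the intensity image, so that lifetime values do not influence where you draw it. Use frames short enough that the edge moves little compared with the band width.
2. Mark your band from 0 to 2 µm inside the boundary, and an equally wide band centred 15 µm behind it. Keep those positions in every image.
3. Pool the photons within each band and fit both decays with the same model and background treatment. If counts are low, extend the bands along the edge.
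4. Calculate Δτ = τ(edge) − τ(interior) for each field.
5. Average the fields within each preparation, then report the mean Δτ and its confidence interval, treating preparations as the replicates.
6. To judge measurement noise, apply the same subtraction to two neighbouring regions at equal distance from the edge. Their difference should scatter around zero.

That answers whether the lifetimes differ. If you later want to translate the difference into tension, establish the direction of the response for your lipid mixture first. Longer lifetime generally means higher tension in cells, but the relationship can reverse in model membranes far from lipid demixing.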